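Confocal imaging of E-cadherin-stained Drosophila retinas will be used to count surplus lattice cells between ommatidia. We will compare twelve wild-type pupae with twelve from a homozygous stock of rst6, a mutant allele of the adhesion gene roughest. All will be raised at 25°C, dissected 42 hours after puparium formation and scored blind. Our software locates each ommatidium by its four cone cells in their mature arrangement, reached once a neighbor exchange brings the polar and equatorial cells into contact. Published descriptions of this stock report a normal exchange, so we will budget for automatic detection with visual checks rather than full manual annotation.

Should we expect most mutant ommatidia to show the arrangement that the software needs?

Roughest acts mainly at the border between lattice cells and primary pigment cells, where it binds Hibris on the primaries. When it is defective, lattice cells fail to sort into single file and too few die, giving the surplus we want to count. The cone cells sit inside the two primaries, and their arrangement depends largely on their own adhesion, including N-cadherin, and on Notch signalling. A disordered lattice could conceivably tug on the quartet, but it does not directly border the cones at the apical surface. With the exchange normal in this stock, we have little reason to expect more than occasional distortion.

Timing could produce an immature arrangement even if the mechanism were intact, since a mutant stock may develop a little slowly. At 25°C, however, the polar and equatorial cells normally meet by roughly 30 hours after puparium formation. Dissecting at 42 hours leaves around ten hours to spare, so a modest delay would not matter. Most lattice cell death is also over by then, which makes it unlikely that slow development would masquerade as a surplus.

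We should also consider whether the software could miss correct quartets or mistake clustered lattice cells for them. E-cadherin is fainter at contacts between cone cells than around their outer edges, but that is equally true in wild type. Four surplus lattice cells might occasionally resemble a quartet, yet they would lack the enclosing pair of large primaries and stand out during visual checks. Likewise, skipping the most disordered ommatidia could lower our count, but each miss would leave an obvious gap in the array, and a few would hardly erase the difference across twelve pupae per group.

Yes, we can expect with good confidence that most rst6 ommatidia will show the mature four-cell arrangement, with the disorder lying mainly in the lattice around them. Automatic detection with visual checks is a sensible budget, and the work can proceed as planned.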